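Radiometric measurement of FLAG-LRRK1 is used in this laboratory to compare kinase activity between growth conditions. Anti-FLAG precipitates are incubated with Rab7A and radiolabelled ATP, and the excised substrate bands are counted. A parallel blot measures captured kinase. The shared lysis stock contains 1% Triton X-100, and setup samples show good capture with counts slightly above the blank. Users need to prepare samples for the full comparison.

1. Replace Triton with 0.3% CHAPS or 1% digitonin at lysis, and omit it from washes. Triton lowers LRRK1 activity despite good capture, and longer counting cannot correct that bias.
2. Check matched lysates in the old and new buffers against recombinant LRRK1, using background-subtracted counts divided by kinase signal. The milder buffer should come closer, but supporting evidence is sparse.
3. Reserve Triton for direct blots of cellular phospho-Rab7A. The alternatives extract roughly half as much Rab7A, making raw comparisons between detergents misleading.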